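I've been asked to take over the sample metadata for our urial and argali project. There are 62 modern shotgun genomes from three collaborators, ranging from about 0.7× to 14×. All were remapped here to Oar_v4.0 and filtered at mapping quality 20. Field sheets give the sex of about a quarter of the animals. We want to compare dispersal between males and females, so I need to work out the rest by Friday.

Shotgun reads come from chromosomes roughly in proportion to their copy number, so two X chromosomes should give autosomal-level coverage and one should give half. But I only count reads that map and pass the filter. With Oar_v4.0 the X comes up short, possibly because the assembly is incomplete, although that explanation is untested. I should be ready for females around 0.74 and males around 0.42, even in my deepest genomes.

That makes the cutoffs my main decision. The human ones, an interval above 0.80 or below 0.60, would keep my males and drop most females, wrecking the dispersal comparison. More reads would not lift those females over the line.

First I'll divide mapped reads by length for every chromosome. Then I'll divide the X result by each autosomal result, giving 26 ratios per animal. Rx is their average, and SE is their standard deviation divided by √26.

Next I'll draw a histogram of all 62 values. I need to see two separate peaks before running k-means with k = 2, since it returns two groups regardless. With one peak, I'd need controls of known sex. With two, I'll label the higher cluster XX and check that its centre is approximately twice the other.

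Only then will I draw two lines in the gap, one under the females and one over the males. My starting rule is female for Rx − 1.96 × SE above 0.65 and male for Rx + 1.96 × SE below 0.50. Anything else stays undetermined.

Those numbers haven't been independently validated, so I'll compare my calls with the field sheets. A tight knot of undetermined animals and a shortage of females would send me back to the lines. An animal away from both clusters would need checking for mixed DNA or unusual chromosomes. If we ever remap or refilter, I'll calibrate again.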